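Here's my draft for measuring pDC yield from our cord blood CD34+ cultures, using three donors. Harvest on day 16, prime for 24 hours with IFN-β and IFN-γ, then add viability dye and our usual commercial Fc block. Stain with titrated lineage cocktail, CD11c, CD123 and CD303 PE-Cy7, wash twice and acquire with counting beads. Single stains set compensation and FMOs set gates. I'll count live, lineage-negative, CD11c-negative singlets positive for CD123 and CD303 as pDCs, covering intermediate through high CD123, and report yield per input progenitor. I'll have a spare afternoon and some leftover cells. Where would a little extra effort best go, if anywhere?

Counting a thousand pDCs gives about 3% sampling error, and the beads add a little more, whereas cord blood donors can differ severalfold. More events or duplicate tubes would therefore buy little. Titration, single stains and FMOs already address antibody excess and spillover.

What could move the answer by more? These cultures can contain many more myeloid cells and precursors than pDCs. If true pDCs were 5% of the sample, misclassifying just 3% of the rest would inflate yield by more than half. Lineage and CD11c remove mature monocytes, but immature myeloid cells can escape both and express intermediate CD123. In that part of your gate, identity rests almost entirely on CD303.

Could those cells acquire that signal falsely? A day of IFN-γ is ample to raise CD64, the high-affinity Fc receptor, which binds some mouse isotypes strongly, especially IgG2a, and can also capture cyanine tandem dyes. Commercial Fc block may suffice on resting cells yet leave appreciable binding after priming. Two washes need not remove it, and an FMO cannot reveal it because the responsible conjugate is absent. This is only a risk, but it would bias all three donors in the same direction.

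The leftover cells can distinguish the possibilities. An irrelevant antibody with the same isotype and dye should reproduce much of that unwanted binding. It would be an imperfect way to position a gate, but should expose a false population large enough to matter.

I would spend the afternoon on that comparison. Stain primed cells with the full panel, using either CD303 or a concentration-matched PE-Cy7 isotype control, each under your usual block and with added human IgG plus a tandem-dye blocker. Look particularly at the CD123-intermediate cells.

If the isotype leaves the gate essentially empty and the CD303 count holds, keep your draft. If the isotype fills the gate or stronger blocking shrinks the count, adopt the stronger block and count only the CD303 population that remains clearly above the control.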